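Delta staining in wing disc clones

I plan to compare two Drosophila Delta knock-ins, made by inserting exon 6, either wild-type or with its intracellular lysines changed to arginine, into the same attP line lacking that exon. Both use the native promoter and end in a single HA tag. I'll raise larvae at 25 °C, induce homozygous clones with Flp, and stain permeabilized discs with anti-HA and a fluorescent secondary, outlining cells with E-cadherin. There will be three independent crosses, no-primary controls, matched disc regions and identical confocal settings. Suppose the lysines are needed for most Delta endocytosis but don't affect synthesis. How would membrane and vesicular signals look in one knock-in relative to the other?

Anti-HA staining of a permeabilized disc reports the steady-state distribution of tagged Delta, both at the surface and inside the cell. Wild-type Delta reaches the apical membrane, is internalized and passes through endosomes, where much of it is sent for degradation. If synthesis continues while most uptake stops, Delta stays longer at the surface and less enters those endosomes.

The tag or the integration scar could alter abundance or trafficking, but both alleles share them, along with the promoter and landing site. To erase the comparison, they would have to largely disable wild-type endocytosis or restore it in the variant. Neither is likely. The HA sequence contains no lysine to provide a replacement ubiquitination site, and ordinary puncta in the tagged wild type would show that uptake works.

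Permeabilization also reveals Delta in the secretory pathway, and confocal imaging cannot separate the membrane from vesicles immediately beneath it. These contributions could soften the contrast, but would have to dominate the staining to hide it. Synthesis is equal by assumption, and the conspicuous Delta puncta in wing discs are largely endosomal, so the difference should remain visible. Because E-cadherin marks the apical junctions, short stacks aligned to it will capture both the outlines and the puncta below.

Homozygous lysine-to-arginine clones should therefore show brighter, more continuous HA staining along cell outlines, especially apically, and fewer or fainter vesicles than homozygous wild-type knock-in clones in the same region. Their membrane-to-vesicle ratio will be higher, and total signal will probably rise as degradation slows. Some puncta should persist through residual uptake and biosynthetic traffic, and vesicular signal may fall less than the uptake rate does because a larger surface pool now feeds it.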